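How long must one wait before saying that something cannot happen? Certain inhibitors stop an enzyme quickly but become irreversible only over hours, probably because permanent bonding trails binding. Tested by dilution as soon as inhibition levels off, they let go and are misclassified.

Mutants of enzymes that dissolve bacterial walls can also be condemned prematurely. They may leave a suspension cloudy throughout an assay designed for the normal enzyme, then clear it afterwards. Both tests end when a faster event is complete.

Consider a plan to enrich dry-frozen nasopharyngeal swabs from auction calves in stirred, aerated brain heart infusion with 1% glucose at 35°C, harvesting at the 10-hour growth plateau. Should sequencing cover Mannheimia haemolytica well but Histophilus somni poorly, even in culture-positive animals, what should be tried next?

This endpoint also marks the completion of the quickest process, when slower ones can still resemble failures. Bulk growth corresponds to the rapid inhibition or normal enzyme, and H. somni to the delayed bond or mutant. Poor coverage could thus prompt a needless change of medium.

Try time first. Although described as requiring CO₂ and supplements, H. somni can be enriched from swabs in this broth. Its peak comes at about 14 hours, some six hours after M. haemolytica levels off, an estimate that needs local confirmation. Grow known positives and negatives individually in 14 mL, withdrawing 1 mL at zero and every second hour from 8 to at least 16. Plot species-specific qPCR by culture status, and sequence the time point at which both targets are jointly highest.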